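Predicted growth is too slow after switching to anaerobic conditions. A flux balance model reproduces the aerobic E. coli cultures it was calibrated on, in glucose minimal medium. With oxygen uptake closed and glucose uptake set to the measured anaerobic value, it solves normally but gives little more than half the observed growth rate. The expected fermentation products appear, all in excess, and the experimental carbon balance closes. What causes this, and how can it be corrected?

The likeliest cause is that the ATP maintenance terms fitted aerobically are too high for anaerobic growth. Aerobic data cannot easily separate maintenance from respiratory efficiency, so an optimistic P/O ratio gets offset by an inflated ATP demand. Without respiration, only the inflated demand remains, and it can overcharge fast growth about threefold. At no more than about three ATP per glucose, the model must ferment extra sugar to pay for it, giving too little biomass and too much of every product.

The size of this gap may not hold for every strain and model, so check yours. Fix glucose uptake, growth and secretion at their measured values, allowing for error. Set growth-associated maintenance (GAM) and non-growth maintenance (NGAM) to zero, then maximize ATP hydrolysis. If the result is well below your original GAM times growth rate plus NGAM, the model demands more ATP than the fermentation supplies.

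To correct it:

- Repeat that calculation at several anaerobic growth rates, ideally four or five chemostat dilution rates. Plot ATP hydrolysis against growth rate, taking the slope as GAM and the intercept as NGAM. The line may be nearly flat, so fit both freely instead of rescaling the aerobic values.
- One batch condition cannot determine both, so start with GAM near zero, fit NGAM, and vary the split to test sensitivity. For K-12, expect roughly 20 mmol ATP/gDW/h, replacing both old terms (in iJO1366, about 54 mmol/gDW for GAM and 3.15 mmol/gDW/h for NGAM). Distrust this at low uptake, since that maintenance alone takes about 8 mmol glucose/gDW/h.
- When editing GAM, change ATP, water, ADP, phosphate and protons together so the biomass reaction stays balanced, and keep the ATP used as a building block.
- Keep separate maintenance values for aerobic runs. Lowering the effective P/O ratio through the split between NDH-1 and NDH-2 and between the terminal oxidases narrows the gap, but may not close it.

If the fit requires implausibly low total maintenance, look for lost or wasted ATP. Maximizing ATP production without growth should give roughly 2.5 to 3 per glucose. A value near 2 points to a restricted pyruvate formate lyase or Pta-AckA route, or to leftover aerobic bounds forcing a wasteful flux.

Finally, validate on an anaerobic culture you did not fit. Growth should rise and the excess acetate, ethanol and formate should shrink together.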